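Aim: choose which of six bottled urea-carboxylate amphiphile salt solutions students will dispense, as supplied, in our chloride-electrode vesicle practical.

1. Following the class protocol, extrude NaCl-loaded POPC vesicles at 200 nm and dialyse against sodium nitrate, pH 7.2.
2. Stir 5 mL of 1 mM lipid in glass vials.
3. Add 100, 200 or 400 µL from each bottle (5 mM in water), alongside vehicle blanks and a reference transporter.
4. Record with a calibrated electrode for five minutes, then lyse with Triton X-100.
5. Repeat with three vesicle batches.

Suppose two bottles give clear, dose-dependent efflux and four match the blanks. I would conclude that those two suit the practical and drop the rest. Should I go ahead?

The decision concerns how six particular bottles behave under class conditions, so the risks should be judged against that narrow purpose. Each vial contains 5 µmol of lipid and receives 0.5 to 2 µmol of amphiphile, or 10 to 40 mol% relative to lipid.

The four negatives might contain capable transporters that aggregate in water and reach the membrane poorly. Delivery from an organic solvent could reveal such activity, which would matter when ranking the molecules themselves, although results on this solvent effect differ between labs. Students will dispense these aqueous solutions as supplied, however, so a bottle that does nothing within five minutes is unsuitable whatever the cause. The reference transporter and the two active bottles show that the vesicles can respond.

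The positives might reflect an electrode response to the amphiphile, or chloride contamination in the bottle. Contamination would tend to give an immediate step instead of a developing efflux curve, and either artefact would probably shift the final Triton reading relative to the blanks. The planned traces should therefore expose a substantial problem. Adding 400 µL of water also dilutes the sample by roughly 7% and imposes a small osmotic change, but the vehicle blanks share both effects.

At these high loadings, the amphiphiles could release chloride through membrane defects instead of carrying it across. The experiment cannot distinguish those mechanisms, but the proposed conclusion claims neither. Both produce real, dose-dependent efflux that students can measure and normalize to complete lysis. Using the class protocol with three vesicle batches also makes it unlikely that success depends on one unusually fragile preparation.

The risk of choosing the wrong bottles appears low, because the trial closely reproduces their intended use. With reasonable confidence, the recommendation is to go ahead as planned, keeping the two active solutions and dropping the other four from the practical.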